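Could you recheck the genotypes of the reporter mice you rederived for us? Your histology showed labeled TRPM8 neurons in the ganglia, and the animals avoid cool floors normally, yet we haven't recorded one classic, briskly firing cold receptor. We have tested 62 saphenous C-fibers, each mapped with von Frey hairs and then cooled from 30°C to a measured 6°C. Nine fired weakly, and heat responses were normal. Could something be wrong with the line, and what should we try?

The line is probably fine, given the labeling and normal cool avoidance. The likelier cause is the von Frey mapping: classic cold receptors are mostly mechanically insensitive, so they would be passed over before you cooled them. Even a mechanosensitive class making up a few percent could be missed in 62 units. Your nine weak responders fit mechano-cold nociceptors.

On the next prep, search with cold first. Keep the skin at 33 to 35°C, since 30°C may obscure warm-threshold fibers, and increase flow for rewarming. Listen to each filament for ongoing, regular or bursting activity that stops with warming. Pass a 1 cm³ ice cube slowly just above the corium, including for silent filaments, then locate the spot with a small chilled metal rod. Ring it, confirm a single unit, warm to about 35°C, and run your ramp. Expect brisk firing, often within the first few degrees, that adapts but can persist in deep cold. Test mechanical sensitivity afterward, since ice also finds nociceptors. Keep searches brief and allow about five minutes between ramps, as these fibers adapt. Their spikes can be small, so watch your trigger level. Report positive filaments per filament tested, keeping your mechanical sample for percent responding.

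If two or three preps yield nothing, run a wild-type mouse the same way. Failure in both points to the setup, so check for an overly cool bath and try faster cooling, around 1 to 2°C per second. Menthol at 50 to 100 µM can help reveal TRPM8 fibers, but apply it last because it lingers and can suppress brisk cold receptors.

Regenotyping becomes worthwhile if only the wild types respond, particularly if the reporter is a knock-in that disrupts Trpm8, making homozygotes null.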